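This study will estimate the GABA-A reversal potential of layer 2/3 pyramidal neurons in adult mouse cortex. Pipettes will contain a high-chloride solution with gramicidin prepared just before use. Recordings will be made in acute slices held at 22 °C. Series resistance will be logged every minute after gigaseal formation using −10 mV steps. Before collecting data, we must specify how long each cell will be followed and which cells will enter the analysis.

The standard allowance is 30–60 minutes, which can waste most of that time on failed patches. That happens in living mouse cortex with warm, fresh gramicidin at 80 μg/mL, where patches above 100 MΩ at 10 minutes reportedly never become usable. Our recordings use room-temperature slices, where slower perforation is normal, so we will allow the full 60 minutes.

Series resistance in MΩ will equal 10 divided by the peak transient in nA. Cells stabilizing below 100 MΩ will be included unless their reversal potential shifts suddenly and persistently toward 0 mV.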